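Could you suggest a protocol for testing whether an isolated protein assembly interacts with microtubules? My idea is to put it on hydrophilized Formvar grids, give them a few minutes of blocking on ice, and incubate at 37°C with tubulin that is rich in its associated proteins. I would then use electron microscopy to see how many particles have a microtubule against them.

Build the experiment around a comparison with latex beads of roughly your particles' size. After the block you propose, microtubules will still attach to the film itself, so touching alone cannot demonstrate an interaction.

Load sample and beads onto separate grids first. Keep both on ice for 10 minutes in 10% goat serum and then 3 minutes in 5% bovine serum albumin, each in 20 mM Tris-buffered saline, pH 7.5. Wash with cold tubulin buffer and return them to 10% goat serum for 15 minutes at 37°C. Put protease inhibitor cocktail (1:100) in both serum baths. That temperature is a reasonable starting choice, without proof that it beats a longer stay on ice. Expect less background, with some left over.

Next, apply the same tubulin to both sets. View it on a sample-free grid too, since some batches contain particles you could mistake for yours and must exclude.

Score the percentage of each particle type contacting microtubules. Using the beads as a rough baseline, claim evidence of binding only if your assembly comfortably exceeds it.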